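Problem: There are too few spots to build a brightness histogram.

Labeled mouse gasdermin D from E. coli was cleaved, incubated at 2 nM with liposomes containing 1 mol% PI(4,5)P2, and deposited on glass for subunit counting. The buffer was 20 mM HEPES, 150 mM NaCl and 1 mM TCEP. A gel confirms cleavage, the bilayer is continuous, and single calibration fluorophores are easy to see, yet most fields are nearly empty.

Repeat the incubation without TCEP. Like DTT and 2-mercaptoethanol, it can prevent stable membrane association at this dose and protein concentration. Adding more protein is a poor fix, because that changes the oligomer sizes you want to measure.

1. Divide the reductant concentration in each protein and caspase stock by its dilution factor. Desalt stocks that contribute any, or titrate what you cannot avoid, as no safe threshold is known. You do not need an oxidant.
2. Prepare reductant-free, 1 mM TCEP and uncleaved samples together, and compare spots per area at equal dilution. The first should have the most. Results conflict across labs, so let this comparison confirm the diagnosis.
3. Once density recovers, assign sizes from multiples of single-fluorophore brightness, accounting for dark labels. Recovered density alone does not prove pore formation.
4. Check for S-acylation instead of assuming bacterial cysteines are free. Apply N-ethylmaleimide, then hydroxylamine, and capture and blot the newly exposed thiols. Run C192A and a sample lacking hydroxylamine too. A positive result does not establish that TCEP acted by stripping the acyl group.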